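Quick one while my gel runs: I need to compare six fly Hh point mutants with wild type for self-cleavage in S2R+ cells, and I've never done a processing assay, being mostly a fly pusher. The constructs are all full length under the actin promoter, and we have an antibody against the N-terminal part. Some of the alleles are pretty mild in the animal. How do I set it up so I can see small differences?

I'd compare the fraction of Hh cleaved on a quantitative western of cell lysates, then use a cycloheximide chase for the mild alleles, since a slow mutant can look normal at steady state. Your antibody should see both the precursor at about 45 kDa and the N-terminal product at about 20 kDa.

Seed around half a million cells per well in 12-well plates and transfect the next day. Keep expression low, because overloading makes even wild type accumulate precursor. Pilot 10, 30 and 100 ng of wild-type plasmid, made up to constant DNA with empty vector, and choose the lowest dose that gives two measurable bands. Include empty vector alone and, if you can, the catalytic mutant C258A as an uncleavable control.

Cleavage uses cholesterol, which fly cells can't make, and serum may not supply enough. Check in the same pilot by adding a cell culture cholesterol concentrate at 0, 0.5×, 1× and 2× after transfection. If it helps, use the lowest dose at which cleavage plateaus and cells stay healthy. Keep that dose and the serum lot the same for every construct, including during the chase.

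At 48 hours, lyse in cold RIPA with protease inhibitors and promptly boil in sample buffer. Keep DTT out until that last step, as thiols can drive cleavage in the tube. Run a 12 to 15% or gradient gel, keep the dye front on, and transfer to a 0.2 µm membrane. Use fluorescent secondaries if available, or unsaturated camera exposures.

For each lane, divide product by product plus precursor, which largely corrects for loading. Do three or four independent transfections with wild type on every blot, and compare at similar total Hh levels. Save the medium too, since differences in release can skew the lysate ratio.

For the chase, add cycloheximide at 100 µg/ml and harvest parallel wells at 0, 15, 30, 60, 120 and 240 minutes, adjusting once you've seen how fast wild type goes. Splitting one transfection across the time points reduces scatter considerably. Compare precursor half-lives, but watch the product as well, because misfolded precursor can disappear through degradation. An MG132-treated well helps distinguish the two.

If a mild allele still looks normal, repeat at the temperature where its fly phenotype is strongest, with and without added cholesterol in case a surplus hides the defect. It may also cleave perfectly well and be defective in secretion or signalling.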